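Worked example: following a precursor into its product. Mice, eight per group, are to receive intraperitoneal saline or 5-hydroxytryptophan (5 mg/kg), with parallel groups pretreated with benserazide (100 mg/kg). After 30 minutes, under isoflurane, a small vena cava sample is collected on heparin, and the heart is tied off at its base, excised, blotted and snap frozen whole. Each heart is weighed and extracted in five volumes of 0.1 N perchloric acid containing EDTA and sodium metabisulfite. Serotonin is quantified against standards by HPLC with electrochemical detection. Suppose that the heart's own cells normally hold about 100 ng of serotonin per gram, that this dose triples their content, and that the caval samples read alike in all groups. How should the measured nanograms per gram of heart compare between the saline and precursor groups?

I start with what actually goes into the tube. The heart is tied off and frozen whole, so it contains the blood in its chambers and vessels, and blotting only dries the outside. Mouse platelets are very rich in serotonin, giving whole blood roughly 2,000–5,000 ng/mL, and acid extraction releases it. HPLC cannot tell that serotonin from the heart's own.

How much blood would matter? At 3,000 ng/mL, only about 0.03 mL per gram would equal the entire tissue baseline. A ligated 150 mg specimen could easily contain 20–45 µL, or roughly 0.15–0.3 mL per gram. That contributes about 450–900 ng/g. Some may oxidise when haemoglobin meets acid, but I cannot count on that to remove it.

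I might hope that the matching caval samples make this cancel. They do suggest that the background is similar between groups, but an equal addition cancels only in a difference, and it compresses a ratio. Taking 600 ng/g from blood, and ignoring the modest dilution of tissue by blood weight, I get 700 for saline and 900 for precursor. Differences of just 10 µL in trapped blood would shift a heart by about 200 ng/g, as much as the whole effect.

I therefore expect both groups to read several hundred ng/g or more, with the precursor group only about 1.2–1.4 times higher, and the rise possibly lost in scatter. Any block by benserazide would be similarly obscured. To see the tripling, I would perfuse with heparinised saline, open and rinse the chambers before freezing, and check residual haemoglobin or a platelet marker.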